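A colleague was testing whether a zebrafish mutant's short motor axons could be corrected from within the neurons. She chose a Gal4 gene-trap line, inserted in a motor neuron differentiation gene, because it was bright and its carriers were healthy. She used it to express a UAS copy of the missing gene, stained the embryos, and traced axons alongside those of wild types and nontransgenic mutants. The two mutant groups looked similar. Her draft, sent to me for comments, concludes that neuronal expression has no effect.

The tracings show that normal length was not restored, but they cannot support "no effect." A gene trap can disable its host gene, and this host is one that motor neurons need. Healthy carriers offer little reassurance, because losing one copy may matter only in an already compromised axon. If the trap shortens mutant axons and the transgene lengthens them, the two changes can cancel.

The most useful addition is a group of mutants carrying one copy of the same trap and no rescue construct, preferably siblings stained in the same batch. With their mean as D, the rescue mean as R and the wild-type mean as W, she should report R − D and its confidence interval. The fraction recovered is (R − D)/(W − D).

We do not yet know whether this trap does any harm. Comparing D with her nontransgenic mutants will test that. If it does, partial recovery might reflect repair of that added damage alone. UAS-only mutants would check for leak, and an independent motor neuron driver should confirm any rescue.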